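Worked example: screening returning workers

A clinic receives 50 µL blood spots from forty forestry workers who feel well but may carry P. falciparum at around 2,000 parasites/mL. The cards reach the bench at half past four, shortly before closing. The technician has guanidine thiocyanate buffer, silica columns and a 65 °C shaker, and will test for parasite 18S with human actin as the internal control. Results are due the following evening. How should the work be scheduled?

The cards should stay dry tonight. Tomorrow, the technician should lyse them for one hour and continue directly to binding, washing and elution. An overnight start seems efficient, but it can cost nearly all the detectable parasite DNA while making actin look better, so infected workers would appear clear. A blank and a similarly weak positive spot must undergo the same extraction, and negatives stand only if that positive is detected. Because this behaviour is documented only with cultured parasites, the clinic should verify its timing on known low-density patient spots, judging by 18S.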